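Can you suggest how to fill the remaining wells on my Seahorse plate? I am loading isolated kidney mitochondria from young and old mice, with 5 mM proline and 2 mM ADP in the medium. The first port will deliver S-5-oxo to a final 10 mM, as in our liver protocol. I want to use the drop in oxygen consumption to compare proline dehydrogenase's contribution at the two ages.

Use those wells for tetrahydro-2-furoic acid (THFA), and base your comparison on them. S-5-oxo suppresses proline respiration in mouse liver mitochondria but has almost no effect in kidney at your concentrations, so both ages could falsely appear to lack the enzyme. THFA is effective in either tissue. Give each preparation vehicle and final THFA concentrations of 2, 5 and 10 mM, keeping proline unchanged, then compare the vehicle-corrected drops between ages. Reserve a few liver wells as the S-5-oxo positive control. Flat kidney traces after S-5-oxo cannot exclude proline dehydrogenase.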